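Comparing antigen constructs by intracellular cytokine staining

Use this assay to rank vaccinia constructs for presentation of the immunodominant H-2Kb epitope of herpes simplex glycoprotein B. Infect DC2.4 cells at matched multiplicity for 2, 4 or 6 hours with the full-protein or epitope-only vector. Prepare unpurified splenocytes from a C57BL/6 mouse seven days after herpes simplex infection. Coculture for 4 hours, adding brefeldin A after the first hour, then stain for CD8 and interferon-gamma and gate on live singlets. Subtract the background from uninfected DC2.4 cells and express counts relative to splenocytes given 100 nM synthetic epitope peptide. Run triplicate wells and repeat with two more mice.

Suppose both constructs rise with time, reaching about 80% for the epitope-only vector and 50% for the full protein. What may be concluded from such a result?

Both constructs deliver the glycoprotein B epitope to H-2Kb, presentation builds over the first hours of infection, and the epitope-only vector presents it more effectively in DC2.4 cells over this period. Provided the gap holds across the three mice, rank the epitope-only construct first.

The splenocytes are a mixed population, and subtracting the response to uninfected cells would not remove any response to vaccinia itself. Could cross-reactive T cells account for the signal? They would have to be comparable in number to the glycoprotein B-specific cells, which make up roughly half or more of the herpes-specific CD8 response at day seven in this strain. The donors have never met vaccinia, the viruses are unrelated, and four hours is too short to prime naive cells. Any chance cross-reaction should therefore be small beside responses of 50 to 80% of the peptide control. Both constructs also carry the same vector antigens at the same multiplicity, so such a background would add about equally to each and would not create the 30-point gap.

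The ranking makes mechanistic sense. The epitope-only product needs little or no processing before transport into the endoplasmic reticulum and loading. The full glycoprotein must be synthesised and degraded, and only a small share of its molecules yield the correct peptide.

The percentages express how many T cells were triggered relative to a saturating dose of peptide. Because that response is nonlinear and levels off, 80% versus 50% does not mean 1.6 times as many peptide–MHC complexes, and the underlying difference may be considerably larger. Report the result as greater presentation from the epitope-only vector, with the full protein also processed and presented well enough to activate about half of the peptide-responsive cells.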